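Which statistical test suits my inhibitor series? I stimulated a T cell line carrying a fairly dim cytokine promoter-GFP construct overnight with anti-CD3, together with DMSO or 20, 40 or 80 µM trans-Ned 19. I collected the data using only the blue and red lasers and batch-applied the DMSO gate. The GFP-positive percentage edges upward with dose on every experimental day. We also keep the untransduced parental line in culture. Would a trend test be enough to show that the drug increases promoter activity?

Copying the DMSO gate to every sample is standard practice, but it assumes that the drug leaves negative cells equally dim. Trans-Ned 19 can add its own fluorescence to the GFP channel without any UV laser. That alone can produce a repeatable upward trend, and a significance test cannot tell it from promoter activity. A weak reporter like yours is especially exposed.

Rerun the series with the parental line in parallel, stimulated, washed and acquired identically. For DMSO and each of the three doses, take the parental 99.5th percentile as the threshold. Judge the 20 µM reporters against the 20 µM parental cells, and do likewise for the rest. Then run your trend test on those percentages.

Also look at how many treated parental cells enter the original DMSO gate. If that share grows as fast as your reporter percentage, the compound's light could explain everything. The evidence for this artifact is limited to a single lab, which makes your own check important. Back up any remaining effect with a readout such as ELISA and a second antagonist.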